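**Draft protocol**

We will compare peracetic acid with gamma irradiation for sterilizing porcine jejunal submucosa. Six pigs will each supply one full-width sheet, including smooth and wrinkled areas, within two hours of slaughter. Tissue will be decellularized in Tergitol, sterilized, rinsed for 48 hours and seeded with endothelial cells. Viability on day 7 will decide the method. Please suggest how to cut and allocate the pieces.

**Comments**

The starting material contains two recognizable subtypes. Unless both arms sample them equally, the contrast between arms will partly be a contrast between subtypes. Blood separation strips pose a comparable problem: plasma cut from beside the red cells gives inexplicably high protein values, so cutting position can masquerade as a difference between donors.

Here the two regions lie alongside each other, and long strips could hand one to each sterilant. Smooth tissue appears to carry a viability advantage of around 40 points, which residual DNA, collagen and histology won't disclose. If that persists after sterilization, the harsher method could win simply by receiving it. Please add these steps.

1. Photograph both regions once the serosa is off, and cut along their boundary.
2. Record thickness and native DNA to support the labels.
3. Randomize pieces from each region of each pig between both methods.
4. Compare regions under the same method to measure the regional effect.
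5. Estimate the difference between methods within each region, using pigs as replicates, and merge the estimates only if they agree.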